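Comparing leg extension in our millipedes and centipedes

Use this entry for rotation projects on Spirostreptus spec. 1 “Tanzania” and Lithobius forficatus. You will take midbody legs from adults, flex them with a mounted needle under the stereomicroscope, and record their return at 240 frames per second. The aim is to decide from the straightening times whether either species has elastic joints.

A released leg straightens because something stored the work of bending it, whether strained joint tissue or enclosed hemolymph under pressure. Whole legs of both species return quickly, so those films cannot identify the mechanism.

1. Kill with ethyl acetate and keep specimens in 1× PBS to prevent drying.
2. Film a leg attached, then detached with its coxa, to see whether the trunk is needed. Use few, matching bends, as repetition seems to slow the millipede's legs.
3. Remove the coxa to open the base, and refilm. Expect the millipede to need several seconds.
4. To explain that slowing, prick a fresh detached leg away from joints and muscle attachments, and compare it with an equally bent intact one. If it slows, try refilling and sealing without inflation. Credit fluid only if speed returns, and otherwise leave the cause open.
5. Always isolate a joint by halving both adjoining segments, because open ends eliminate pressure. Expect fast recoil in Lithobius and none in Spirostreptus.
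6. In recoiling joints, cut the membrane ventrally up to the dorsal hinge to test its role. Extension nearly disappears in Lithobius.
7. Record as elastic only the joints that sprang back in step 5.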